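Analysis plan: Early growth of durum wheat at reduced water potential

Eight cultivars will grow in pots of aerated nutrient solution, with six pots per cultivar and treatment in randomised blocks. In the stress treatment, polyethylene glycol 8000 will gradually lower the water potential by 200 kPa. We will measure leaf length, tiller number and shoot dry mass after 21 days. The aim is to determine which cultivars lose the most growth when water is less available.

Growth differences in such screens arise from everything that the treatment changes around the roots. When water potential is lowered by drying soil, mechanical resistance rises too. Even loose loamy sand can reach about 1 MPa, enough to stunt wheat regardless of water supply, so a ranking obtained in soil may largely reflect root impedance.

Here the roots hang in liquid in both treatments. Nothing hardens around them, so we will use the standard comparison without a separate impedance experiment.

Leaf length will be the primary outcome, and the pot will be the experimental unit. We will fit log leaf length against block, cultivar, treatment and the cultivar-by-treatment interaction. The interaction tests whether cultivars differ in proportional growth loss. Shoot mass will be handled in the same way, and tiller numbers will be analysed with a count model.

For each cultivar, we will report the stressed-to-control ratio with its 95% confidence interval. Cultivars with clearly lower ratios will be described as more sensitive to osmotically imposed water stress at the seedling stage.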